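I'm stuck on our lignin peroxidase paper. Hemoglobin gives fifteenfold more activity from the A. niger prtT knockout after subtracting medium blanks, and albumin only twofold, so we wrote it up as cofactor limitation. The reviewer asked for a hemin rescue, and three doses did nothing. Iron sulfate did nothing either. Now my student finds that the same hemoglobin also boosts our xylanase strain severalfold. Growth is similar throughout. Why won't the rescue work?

Probably because hemoglobin is helping as a protein, and heme isn't the main limitation. Xylanase needs none, and albumin is a poor stand-in. Even in a prtT knockout, heme-free soy or milk protein can match hemoglobin where albumin does little.

That applies to manganese peroxidase and varies between labs, so check yours. Compare hemoglobin with 5 g/L soy protein, 7.5 g/L skim milk (both from autoclaved 50 g/L stocks) and nitrogen-matched casamino acids at controlled pH for four days, measuring activity, transcripts and secreted protein. If either protein matches hemoglobin, added heme is unnecessary.

My first suspect for the mechanism, though unproven, is protection from the proteases that survive prtT deletion, followed by a nutritional or pH effect on expression. Incubate both enzymes in spent broth with and without protein or protease inhibitors, where rescue would indicate protection.

Poor hemin solubility or uptake remains possible, so include fresh hemin with soy, or globin with and without bound hemin. Also check the fifteenfold against a hemoglobin-fed nonproducer, since medium blanks miss digestion effects.

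Unless heme adds something beyond protein, I'd drop the cofactor claim and report hemoglobin as a broader production enhancer, xylanase data included.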